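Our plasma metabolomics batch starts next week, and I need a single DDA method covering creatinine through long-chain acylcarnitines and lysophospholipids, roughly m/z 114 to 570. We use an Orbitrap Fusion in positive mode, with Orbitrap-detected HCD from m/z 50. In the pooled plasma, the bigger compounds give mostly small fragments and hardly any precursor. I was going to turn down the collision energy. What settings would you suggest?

Lowering the energy now could leave you with underfragmented small metabolites and still no good spectra for the large ones. What resembles excessive fragmentation may be a scan range effect. A Fusion can detect ions poorly past about five times the first mass, which for you means past m/z 250, although the same start works on a Q Exactive.

Make 85 your working first mass, moving that approximate boundary to 425. If you need lysophospholipid fragments near 500, try 500 ÷ 5 = 100.

Reports from other groups are inconsistent, so confirm this before the batch. Measure creatinine, palmitoylcarnitine and a lysophospholipid standard with starts of 50, 70, 85 and 100. Leave the energy, AGC target and maximum injection time untouched. Look for recovery in the absolute signals of the precursors and large fragments, and take the lowest start that keeps those you require.

To retain amino acid fragments at 70, 72 and 84, add and validate a scan from 50 for precursors below 250. Adjust energy last, beginning with normalized steps of 10, 30 and 50%.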